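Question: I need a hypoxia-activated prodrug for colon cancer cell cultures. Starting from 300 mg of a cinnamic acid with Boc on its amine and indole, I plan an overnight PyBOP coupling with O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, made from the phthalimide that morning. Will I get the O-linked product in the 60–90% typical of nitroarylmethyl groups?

Best answer: You are applying a family's yield to one member. That assumes its intermediate is as durable as the others, and sharing a functional group doesn't ensure it. Your hydroxylamine happens to be unstable, so expect to fall short and waste protected acid. The cause and speed of decomposition are unknown, and same-day use is no assurance.

Make the protected hydroxamic acid first (carbonyldiimidazole, then hydroxylamine hydrochloride) and alkylate it. Use sodium hydride in dry DMF at −5 °C for 20 minutes, then the chloromethyl nitroimidazole, 1.0–1.1 equivalents each, and stir for 18 hours at room temperature. The chloride is a potent alkylator, and the mixture can run away, so stay small and don't heat. With your other nitrogens protected, this gives about 70–85% of the O-alkyl product. Confirm the linkage by carbon NMR and loss of the ferric chloride colour.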